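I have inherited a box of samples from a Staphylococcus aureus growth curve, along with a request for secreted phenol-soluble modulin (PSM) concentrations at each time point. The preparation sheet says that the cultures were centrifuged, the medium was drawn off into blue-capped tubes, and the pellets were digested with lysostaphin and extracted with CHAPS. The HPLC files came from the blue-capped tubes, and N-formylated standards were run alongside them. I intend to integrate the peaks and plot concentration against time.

The medium was drawn off before any enzyme touched the cells, and that settles my main question about preparation. Had these traces come from the cleared pellet digests, I would worry about undercounting. Such lysates can yield less PSM than washes of intact cells, possibly because the peptides stick to liberated proteins or lipids. My samples never went through that step, and medium is the right fraction for a question about secretion.

I can therefore do what I intended. I will confirm that PSMα1 and δ-toxin are resolved, integrate each peak, and convert its area to mass with its own standard. Next I will calculate the culture equivalent injected, which is starting volume × fraction carried forward × fraction injected, taking the volumes from the sheet. Mass divided by that equivalent gives the concentration for my plot.

I will label the axis as PSM in the medium, since peptide on the cell surface was not measured. Nothing here calls for repeating the harvest or adjusting for lysis.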